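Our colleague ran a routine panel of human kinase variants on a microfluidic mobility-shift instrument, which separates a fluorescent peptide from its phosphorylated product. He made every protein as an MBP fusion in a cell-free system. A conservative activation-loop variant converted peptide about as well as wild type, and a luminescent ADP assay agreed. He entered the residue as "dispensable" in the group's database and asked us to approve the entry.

**Review:** Change the entry to "active as an MBP fusion, provisional." Both instruments measured the same construct, and a variant that works with MBP can be almost inactive with GST even when wild type tolerates both. Evidence for such reversals is limited, so check this variant directly.

Make variant, wild type and kinase-dead protein with each tag, and assay tag-free portions too. Using equal molar enzyme and initial rates, subtract the dead control and divide variant by wild type within each format. Approve "substitution tolerated in vitro" only if activity persists throughout.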